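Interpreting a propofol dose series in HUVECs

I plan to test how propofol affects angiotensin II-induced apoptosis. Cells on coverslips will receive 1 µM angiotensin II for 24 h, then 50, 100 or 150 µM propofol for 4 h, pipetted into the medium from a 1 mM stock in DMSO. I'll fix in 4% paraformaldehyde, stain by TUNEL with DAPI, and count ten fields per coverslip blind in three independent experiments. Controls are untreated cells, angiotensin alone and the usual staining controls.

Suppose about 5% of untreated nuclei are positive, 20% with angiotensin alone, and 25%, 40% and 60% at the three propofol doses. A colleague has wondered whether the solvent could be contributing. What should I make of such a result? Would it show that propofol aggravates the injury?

Let's start with how much solvent reaches the cells. A small amount of DMSO, around 0.1%, would be unlikely to move endothelial apoptosis much in four hours. But our stock is only 1 mM, so reaching 50, 100 and 150 µM takes dilutions of 1 in 20, 1 in 10 and about 1 in 7. We are therefore giving 5%, 10% and 15% DMSO, rising in exact step with the drug.

Is that enough to matter? We need to explain increases of 5, 20 and 40 percentage points over angiotensin alone. Those solvent levels are roughly 0.7, 1.4 and 2.1 M, and at 37 °C they disturb membranes, cause osmotic stress on addition and damage mitochondria. Four hours at the upper two levels should seriously injure HUVECs, especially ones already stressed, so DMSO could plausibly produce the whole trend. Neither untreated cells nor angiotensin alone would reveal this, because neither contains it.

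We should also ask what TUNEL counts under those conditions. Necrotic cells can stain, and badly injured cells can detach before fixation, so the percentages may misstate both the kind and the amount of death. That adds uncertainty, but the solvent is the main problem.

So this result would not show that propofol aggravates the injury. Your colleague is right, and DMSO toxicity is the likeliest explanation, which could even be hiding protection by propofol. Adding matched 5 to 15% vehicle controls would expose the problem, but would still leave us studying the drug in poisoned cells. We should make a 150 mM stock, which propofol's solubility in DMSO readily allows, and dilute it so that every well receives 0.1% DMSO. We then compare each dose with angiotensin plus vehicle, and include vehicle alone and propofol alone. Only an increase that survives that comparison can be attributed to propofol.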